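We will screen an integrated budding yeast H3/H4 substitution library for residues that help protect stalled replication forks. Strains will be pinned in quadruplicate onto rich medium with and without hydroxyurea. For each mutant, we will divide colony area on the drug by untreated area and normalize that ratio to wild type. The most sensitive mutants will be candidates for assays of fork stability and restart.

The ranking will nominate alleles only, because replicate pins share any peculiarity of their source stock. A plasmid retest will not decide the matter either. Strong hydroxyurea sensitivity disappears for one library allele, and possibly more, on a plasmid in a new host, although several alleles retain strong sensitivities. Which result better reflects the substitution is unresolved.

Each leading candidate will therefore be rebuilt in a verified haploid carrying a marker in place of HHT2-HHF2. Mutant and wild-type cassettes bearing a second marker will be targeted there in parallel. After checking marker replacement and flanking PCR products, we will introduce the HHT1-HHF1 deletion by crossing.

The primary comparison will be between several independent, sequenced integrants and their matched wild type. Untreated growth will be reported separately, since it too can change on rebuilding. We will then score hydroxyurea sensitivity and the allele's marker in tetrads.

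An allele will advance to fork assays when its sensitivity recurs across integrants and segregates with it, whatever a plasmid version shows.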